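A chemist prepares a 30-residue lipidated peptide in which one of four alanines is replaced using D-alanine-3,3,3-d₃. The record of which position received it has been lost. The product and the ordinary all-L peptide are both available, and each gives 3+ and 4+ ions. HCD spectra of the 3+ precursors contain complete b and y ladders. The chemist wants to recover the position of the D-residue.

A fragment's mass is the sum of its parts. Inversion alone adds nothing, so an unlabelled D-residue must be located through intensity changes, which 3+ may hide even when 4+ shows them. Here, however, the D-residue carries three deuteriums, adding 3.019 Da to every fragment containing it. The existing 3+ ladders therefore suffice.

Compare them with the reference, looking for m/z shifts of 3.019/z, where z is fragment charge. If b(k) is the first shifted b ion, the site is k. Confirm that the y series first shifts at y(31 − k).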